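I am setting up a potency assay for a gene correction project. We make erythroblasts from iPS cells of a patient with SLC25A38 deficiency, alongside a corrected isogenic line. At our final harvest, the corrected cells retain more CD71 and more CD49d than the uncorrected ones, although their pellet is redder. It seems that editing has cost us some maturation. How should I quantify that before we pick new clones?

Keep your clones for now, because the corrected cells could be the more mature ones. Erythroblasts that lack heme and accumulate iron can be low for both markers despite being young. CD49d is not a classical iron-regulated protein, but the same disturbance may still move it along with CD71. Support for this comes from limited work on ALAS2, so your system needs its own check.

Have a colleague code May-Grünwald-Giemsa cytospins of both lines, then tally the stages from proerythroblast to orthochromatic. Go by shrinking cells and condensing nuclei. Color, including that of the pellet, changes with heme supply itself. Base your ranking on this tally.

Next, differentiate uncorrected cells with 5-aminolevulinic acid, which enters the pathway beyond the glycine-requiring step. Start at 1 mM and check tolerance. A gain in heme and late forms would support a lag caused by the disease.

If the patient cells do lag, run each molecular assay against corrected cells harvested earlier, at a morphology no more advanced, instead of marker-sorted fractions. Use flow for potency only after validating it against the slides.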